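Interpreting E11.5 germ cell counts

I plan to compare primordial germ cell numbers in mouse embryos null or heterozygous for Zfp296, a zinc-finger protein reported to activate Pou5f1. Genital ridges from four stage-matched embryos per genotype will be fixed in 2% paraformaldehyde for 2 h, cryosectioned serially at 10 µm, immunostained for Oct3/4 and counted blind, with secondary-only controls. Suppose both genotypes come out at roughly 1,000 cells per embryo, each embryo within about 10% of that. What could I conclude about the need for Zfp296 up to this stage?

Oct3/4 staining counts a germ cell as long as its signal is detectable. If losing Zfp296 reduced Pou5f1 expression enough to hide cells, the null count would fall. Here it matches the heterozygotes, so missed cells could matter only if the nulls had an excess that happened to offset them, which is far-fetched.

You could conclude that Zfp296 is not required to establish a population of Oct3/4-positive germ cells in the genital ridges by E11.5, at numbers comparable to those in heterozygotes. Four tightly grouped embryos per genotype argue against a substantial deficit, although a difference of roughly 10–15% could escape detection. Any later requirement remains open.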